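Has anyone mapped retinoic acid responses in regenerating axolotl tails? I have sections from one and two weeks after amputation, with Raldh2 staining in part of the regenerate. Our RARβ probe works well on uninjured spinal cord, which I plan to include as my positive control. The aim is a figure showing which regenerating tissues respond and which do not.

The customary design pairs one canonical target with a positive control from another tissue, but that control cannot show that the gene reports signalling in your regenerate. A target can be sensitive in one place and nearly silent in another. In older chick embryos, RARβ marks trunk neural tube yet largely misses activity in the tailbud, where Crabp2 reveals it.

Choose your marker by testing locally. Make probes for targets with different response elements, starting with RARβ (DR5) and Crabp2 (DR1/DR2), and check whether those elements are conserved in axolotl. Treat matched regenerates with vehicle, with RAR and RXR antagonists, or with a synthesis inhibitor, piloting doses for your animals. Develop all slides together and score each tissue separately. Keep the targets whose staining falls in the regenerate when signalling is blocked. A rise after adding retinoic acid is weaker evidence, as it shows only that the gene can be induced.

Crabp2 may have blind spots too, so its usefulness in chick guarantees nothing here. Mark tissues with no validated reporter as unresolved in your figure.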